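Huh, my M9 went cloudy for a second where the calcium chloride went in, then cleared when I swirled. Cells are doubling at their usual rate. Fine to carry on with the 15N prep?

Yes, carry on. That brief cloud was calcium phosphate forming where the concentrated stock met the phosphate, and it redissolved as you diluted it. With clear medium and normal growth, there's no reason to expect any effect on yield or 15N incorporation. Next time, add the calcium dropwise to the full volume while swirling, to the usual 0.1 mM.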